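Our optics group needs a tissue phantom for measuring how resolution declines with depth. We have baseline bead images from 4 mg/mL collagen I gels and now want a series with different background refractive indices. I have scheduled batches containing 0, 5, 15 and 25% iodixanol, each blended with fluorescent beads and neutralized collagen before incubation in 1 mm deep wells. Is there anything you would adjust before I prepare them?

Make every phantom from the iodixanol-free batch. All three other doses exceed the 3% that can keep collagen from forming fibrils, so expect those batches to remain fluid unless dialyzed.

Once the gels have solidified at 37°C, bathe each in its intended concentration at normal salt. Renew the bath two or three times across an hour or so, and measure with it in place. Because soaked networks are not proven stable, watch for bead drift and sagging. Casting with the additive already included would call for a covalently cured matrix.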